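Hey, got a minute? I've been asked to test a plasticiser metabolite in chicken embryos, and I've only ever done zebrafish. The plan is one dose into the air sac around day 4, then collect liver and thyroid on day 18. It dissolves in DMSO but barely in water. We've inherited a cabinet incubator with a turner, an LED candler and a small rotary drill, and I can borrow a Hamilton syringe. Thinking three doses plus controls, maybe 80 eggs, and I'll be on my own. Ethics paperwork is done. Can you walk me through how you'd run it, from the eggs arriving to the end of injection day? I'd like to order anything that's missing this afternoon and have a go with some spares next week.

Your plan is workable solo. I'd use 10 µl DMSO per egg and five groups of 16: untreated, vehicle and three doses. Order about 100 eggs to cover infertility, plus 20 for practice.

This afternoon, get an independent thermometer and hygrometer, 1 mm drill bits, paraffin wax, 70% ethanol, sterile DMSO, glass vials with PTFE-lined caps and a rack that holds eggs on their sides. Check that your turner takes them that way too. Borrow a 25 µl Hamilton with a blunt needle and a balance. Avoid soft plastics, which can leach plasticisers.

1. Run the cleaned incubator for two days at 37.5°C and 50 to 55% humidity.

2. Rest the eggs overnight at 15 to 18°C, blunt end up. Discard cracked ones, number in pencil and weigh.

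3. Let them reach room temperature, then set them on their sides with hourly turning. This is day 0.

4. Prepare stocks so that every egg gets the same volume. For a 60 g egg, 1 µg/g needs 6 mg/ml. Keep them at room temperature on the day, as DMSO freezes at about 18°C.

5. On day 4, candle for a spider of vessels, discard clears and blood rings, outline the air sac and randomise. Melt the wax.

6. Take out six eggs at a time, from a mix of groups. Wipe the blunt end with ethanol and drill over the air sac, just through the shell.

7. Taking one egg, insert the needle 2 to 3 mm and drip the dose onto the inner membrane without piercing it. Within each batch, go from vehicle to high dose, rinsing with ethanol and then DMSO between groups.

8. Wax the hole and lay the egg on its side immediately, before rinsing, taking notes or dosing the next. Even a few minutes upright may cost embryos, probably because they float right under the DMSO. Return each batch within ten minutes and continue incubating horizontally, with turning and with groups mixed across shelves.

Next week, inject dye into a few spares and open them to check your depth. Give most of the rest vehicle, leaving a few uninjected, and candle after one and three days. If more than about 15% die, check time upright and membrane damage, then drop to 5 µl or try corn oil.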